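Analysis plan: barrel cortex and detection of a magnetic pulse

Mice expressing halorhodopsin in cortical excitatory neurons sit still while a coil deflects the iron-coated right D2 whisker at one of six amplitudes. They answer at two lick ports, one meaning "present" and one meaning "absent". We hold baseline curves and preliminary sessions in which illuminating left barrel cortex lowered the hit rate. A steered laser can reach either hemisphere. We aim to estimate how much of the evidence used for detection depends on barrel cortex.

Lower hit rates arise when an animal has less sensory evidence, when it becomes less willing to say "present", or both. Silencing one hemisphere can change that willingness, possibly by unbalancing competing downstream circuits. Contralateral silencing favours "absent" and ipsilateral silencing favours "present", so using the right hemisphere as a control would inflate the deficit. Our primary contrast will therefore be bilateral silencing against laser-off, which may show a much smaller effect.

1. We will map the D2 column in each hemisphere.

2. Left, right and simultaneous bilateral silencing will each occupy 12% of trials, off-brain light 10% and laser-off 54%. These shares are an untested starting point. Every condition will include every amplitude and zero, with dense sampling near threshold.

3. The beam will alternate rapidly between two spots and be blanked in transit. On unilateral trials, one spot will lie off the brain, keeping light per site constant. Recordings will verify comparable suppression, including at strong amplitudes, where residual activity could preserve performance.

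4. For each mouse and condition, we will fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))). We will report bias, b0, separately from sensitivity, b1, because threshold, −b0/b1, mixes them. We will also give false alarms and d′ = z(hit rate) − z(false-alarm rate) at each amplitude. Pilot variation between mice will set a sample size sufficient for a small bilateral effect.

5. Each condition will be compared with laser-off. Sensory loss predicts little ipsilateral change and a bilateral deficit at least as large as the contralateral one. Imbalance predicts opposing unilateral shifts in b0 and false alarms that cancel bilaterally. Both may occur. Since the evidence is sparse and differs among laboratories, we will verify cancellation before interpreting the bilateral loss of b1 as the sensory contribution.

6. Some mice will learn reversed ports. A decision bias will follow the answer's meaning, and a motor bias will follow lick direction.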